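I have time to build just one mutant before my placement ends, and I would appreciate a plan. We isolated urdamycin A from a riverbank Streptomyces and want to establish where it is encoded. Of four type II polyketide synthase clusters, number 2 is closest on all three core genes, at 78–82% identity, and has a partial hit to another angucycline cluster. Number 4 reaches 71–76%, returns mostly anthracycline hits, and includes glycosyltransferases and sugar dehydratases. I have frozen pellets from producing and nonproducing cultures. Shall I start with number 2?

Number 4 is the likelier target, provided its sugar genes fit. A producer can score lower on every core gene and resemble another compound class in databases, because those similarities largely follow lineage.

Urdamycin A carries olivose and rhodinose, so use characterized enzymes that make and transfer those sugars as tblastn queries against your whole genome. Give weight to a complete, clustered set and discount scattered weak hits. If only number 4 combines that set with a complete minimal synthase, treat it as making all of urdamycin, including the backbone. Nothing so far requires number 2.

Before committing, run RT-qPCR on your pellets for all four ketosynthases. Spend your one deletion on the candidate that follows production, and build its complementation plasmid in parallel. Look for loss and recovery by LC-MS, also tracking possible N-acetylcysteine adducts at the parent mass plus 163.03 or 161.01 Da. A successor can test the cluster in another host, with and without an activator.

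Findings on this strategy are sparse and inconsistent, so keep the assignment provisional until you see rescue.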